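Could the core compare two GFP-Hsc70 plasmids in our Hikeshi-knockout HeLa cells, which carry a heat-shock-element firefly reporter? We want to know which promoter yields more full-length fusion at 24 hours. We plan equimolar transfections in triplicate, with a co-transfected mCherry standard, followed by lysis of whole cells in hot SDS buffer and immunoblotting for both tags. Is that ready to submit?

Uneven transfection would be most people's concern, but your mCherry standard accounts for it.

The plan does measure production without asking about delivery, which misleads whenever a molecule's effect depends on reaching another compartment. Cas13 guide RNAs, for instance, can be well made yet ineffective because they stay nuclear while their targets are cytoplasmic. Similarly, extra Hsc70 cannot make up for missing Hikeshi. It remains mostly outside the nucleus and increases this reporter's light instead of repressing it, possibly by protecting the luciferase.

For that to deceive you, though, you would have to be inferring activity. Your fusion will very likely be cytoplasmic, but you are asking only how much there is, and hot SDS recovers it from both compartments. Send the plasmids as planned. We'll divide each full-length GFP band by its mCherry band and tell you which promoter yields more.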